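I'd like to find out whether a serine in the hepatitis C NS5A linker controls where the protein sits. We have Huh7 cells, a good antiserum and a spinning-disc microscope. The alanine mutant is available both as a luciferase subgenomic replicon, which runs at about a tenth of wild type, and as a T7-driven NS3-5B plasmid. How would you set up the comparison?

Your mutation has two possible routes to the same picture: acting on position directly, or turning down the whole process. Any weakened system can look unusual, but switching the process off to equalize things also changes the setting in which position is decided.

Compared only with wild type, your replicon could therefore make a general effect of poor replication look specific to the serine. The plasmid has its own difficulty, since some NS5A mutants cluster under T7 expression while looking normal in replicons. Findings vary between labs, so check how yours behaves.

Keep replication running and match its level. Choose two domain II mutants that are also roughly tenfold down. At the imaging time, 72 to 96 hours after electroporation, compare luciferase divided by its four-hour value, and confirm similarly reduced viral protein. Image these with wild type, your mutant, a phosphomimetic and a polymerase-dead control. In randomly chosen positive cells, measure distance to the nucleus separately from puncta number. A shift that the domain II mutants lack cannot be put down to low replication alone. Use the plasmid as a complement, and judge either outcome against the replicating cells.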